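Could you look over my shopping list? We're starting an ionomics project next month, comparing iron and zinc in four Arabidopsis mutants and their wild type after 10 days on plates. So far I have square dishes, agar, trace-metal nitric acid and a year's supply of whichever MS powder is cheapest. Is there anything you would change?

Most people would buy one big lot and trust its effects to cancel across genotypes. However, one MS product reportedly includes 50 µM citrate, an additive that reduces day-10 iron and can unmask a mutant's zinc deficit.

Get the complete ingredient list before ordering, and look for citrate, including ferric citrate. A powder without it is fine. If yours has it, or the vendor won't say, order the individual MS salts and citrate as well. Compare mutant-to-wild-type ratios on the powder and on homemade MS at 0, 50 and 100 µM citrate, and buy in bulk if they match.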